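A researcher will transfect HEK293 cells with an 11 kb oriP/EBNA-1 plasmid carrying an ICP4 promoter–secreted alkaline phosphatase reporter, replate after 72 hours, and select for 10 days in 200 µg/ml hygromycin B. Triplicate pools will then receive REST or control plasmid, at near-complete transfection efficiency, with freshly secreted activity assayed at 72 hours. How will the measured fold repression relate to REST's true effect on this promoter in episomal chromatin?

EBNA-1 binds oriP, allowing the plasmid to replicate about once per cell cycle and tethering it to chromosomes during mitosis. In HEK293 cells it persists as a multicopy, nucleosome-packaged episome that confers hygromycin resistance without integrating.

Could selection nevertheless enrich integrants, whose reporters would respond to neighbouring host chromatin? They would need to supply a substantial share of the signal. Stable integration is typically much rarer than episomal establishment, and episomes are lost at only a few percent per division once established. Ten days gives integrants too little advantage to take over, and pooling averages the few that arise across different insertion sites.

Near-complete transfection means that almost every reporter cell receives the REST or control plasmid, and measuring freshly secreted enzyme excludes phosphatase accumulated before REST acted. Both arms also come from the same selected pools, so their starting copy numbers match.

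The measured fold repression, control activity divided by activity with REST, should therefore closely reflect the true effect of added REST on the ICP4 promoter in episomal chromatin.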